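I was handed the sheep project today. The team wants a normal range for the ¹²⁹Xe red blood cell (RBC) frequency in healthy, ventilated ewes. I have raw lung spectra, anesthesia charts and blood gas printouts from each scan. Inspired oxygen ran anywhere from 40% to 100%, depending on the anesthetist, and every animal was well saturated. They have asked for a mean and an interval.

Can I simply pool these? That assumes saturated blood always gives the same frequency, which looks untrue in pigs. Their RBC peak drops with oxygenation, the reverse of human blood, and seems to drop about 2 ppm across this very oxygen span while the membrane peak holds still. Anything similar in sheep would make my normal range partly a record of ventilator settings.

The pig evidence is sparse, and I cannot borrow its slope or even its sign. I need a sheep curve against arterial oxygen pressure (PaO₂).

I'll refit the spectra, starting from their own average so that human bounds don't hide the peak. Then I'll regress both RBC shift and RBC-minus-membrane separation on PaO₂, also trying ln(PaO₂). A changing separation with a steady membrane would point to the blood, while parallel movement would point to the gas reference.

If there is a slope, I'll quote the range at a stated PaO₂. To confirm it, I'll request oxygen steps within animals, about 20 minutes each at constant inflation, ending back at baseline.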